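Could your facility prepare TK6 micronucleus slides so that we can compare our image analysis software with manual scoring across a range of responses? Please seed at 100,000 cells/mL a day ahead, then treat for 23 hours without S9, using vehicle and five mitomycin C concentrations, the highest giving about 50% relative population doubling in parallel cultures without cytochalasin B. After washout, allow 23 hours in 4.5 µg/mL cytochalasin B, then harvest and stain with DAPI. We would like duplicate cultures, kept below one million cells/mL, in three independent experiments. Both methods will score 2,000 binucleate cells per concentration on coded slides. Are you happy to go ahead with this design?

TK6 cells double in roughly 12 to 16 hours, so a 23-hour treatment covers about one and a half to two cycles. Mitomycin C needs no S9 and reliably induces micronuclei, and five concentrations reaching about 50% relative population doubling should span background to clearly elevated frequencies.

The likeliest way for technically sound slides to be useless would be a response too narrow to compare the methods. Adding cytochalasin B after washout means that some micronuclei will have formed in earlier divisions, while heavily damaged cells may arrest and never become binucleate. However, existing micronuclei can persist, crosslinks continue to cause breakage after the drug is removed, and the further 23 hours gives delayed cells time to divide. The timing may shift absolute frequencies, but it is unlikely to flatten the response, and both methods will see the same shift.

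Overgrowth could reduce the binucleate yield, since vehicle cultures may approach one million cells/mL by washout. The stated density ceiling already covers this, and resuspension provides the natural point to meet it. The cytochalasin B concentration lies within the usual working range. Measuring population doubling in parallel cultures without it is also correct, because blocking cytokinesis would invalidate cell counts as a measure of growth.

Apoptotic fragments at the highest concentration could be mistaken for micronuclei, and DAPI shows cell boundaries poorly, so neighbouring nuclei may sometimes resemble a binucleate cell. The toxicity limit restrains the first problem, and DAPI is a routine stain for automated scoring based on nuclear size and spacing. Any remaining disagreement over such objects is part of what the comparison should measure. Shared errors would matter for a claim of absolute accuracy, but the aim here is agreement with manual scoring.

Finally, 2,000 binucleate cells give modest counts at background and more precise ones at higher responses. Duplicate cultures in three independent experiments allow consistent bias to be distinguished from sampling noise, while coding protects against scorer expectation.

The facility can go ahead with the design as written.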